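Dear colleague,

Disabling something usually means turning it down, and what remains may be enough to matter. Flies carrying a long-trusted deletion in Draper, a receptor for clearing cell debris, still make some of the protein. That probably explains their nearly normal pruning of neurons, which a complete knockout disrupts. The label "null" is no substitute for a measurement. Now to your proposal.

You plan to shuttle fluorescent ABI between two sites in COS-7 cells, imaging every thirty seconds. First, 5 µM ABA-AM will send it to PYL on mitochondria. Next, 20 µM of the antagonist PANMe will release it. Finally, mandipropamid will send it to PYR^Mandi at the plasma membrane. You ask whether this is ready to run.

Your first step likewise takes a loss of function on trust. PYR^Mandi is your Draper allele, altered from an abscisic acid receptor but possibly still responsive. Some ABI would then reach the membrane early, blurring the sequence you want to show.

At your dose, that happens: ABA-AM weakly activates PYR^Mandi despite the competing PYL. Mandipropamid, by contrast, doesn't detectably activate PYL. Start with 200 nM ABA-AM, which keeps cross-talk under 10%, and allow ten minutes. Keep the 20 µM PANMe, then use 200 nM mandipropamid. In a pilot dish, measure colocalisation with both anchors before and after the first addition.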